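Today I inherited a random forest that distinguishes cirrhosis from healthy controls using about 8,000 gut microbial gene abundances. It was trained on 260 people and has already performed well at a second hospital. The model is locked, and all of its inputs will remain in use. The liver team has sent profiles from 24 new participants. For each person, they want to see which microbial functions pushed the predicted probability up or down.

SHAP is the usual tool for this, and I should consider whether anything argues against it. I would hesitate if I were cutting importance rankings at a knee in several training splits and keeping only their overlap. There, small ranking changes eliminate features, and Gini averaged over about 20 forests can preserve more than SHAP at comparable accuracy. Experience with that varies among groups, so it would call for comparing selection frequencies on shared splits. With repeated pruning, I would also review early rounds for lost signal.

But this forest is locked and keeps every input. Nothing has to survive a cutoff or an intersection. Gini would give me one overall ranking, with no direction and nothing specific to a participant. I will use SHAP as usual.

First, I will process the 24 profiles exactly as the training data were processed, checking annotation versions, normalization and column order.

Second, I will set up a tree explainer for the saved forest, using a representative background sample of training participants and the cirrhosis probability as its output. I will record that background, because it defines the baseline.

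Third, I will compute the contributions for each person and verify that the baseline plus their sum equals the forest's predicted probability, within numerical tolerance. I will also check that I have taken the cirrhosis column, since the control column reverses the signs.

Fourth, I will draw one waterfall plot per participant, showing the largest contributions beside the measured abundances and pooling the remainder into one bar so that the total still adds up.

Finally, my covering note will explain that correlated genes can share credit, and that these values describe how this model reached a prediction. They do not show that a function causes liver disease. Then the plots can go to the team.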